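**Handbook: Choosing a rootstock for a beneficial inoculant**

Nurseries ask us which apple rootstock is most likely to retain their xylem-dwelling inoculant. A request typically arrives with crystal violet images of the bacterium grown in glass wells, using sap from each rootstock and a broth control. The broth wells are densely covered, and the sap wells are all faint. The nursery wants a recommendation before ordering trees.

Retest on a surface resembling the vessel wall before rejecting any rootstock. Bare glass can hide most of a bacterium's capacity to form biofilm in sap, so do this before increasing inoculum or time.

1. Dissolve sodium carboxymethyl cellulose (CMC), the wall substitute, at 10 mg/mL in 0.1 M MES, pH 5.5. Add one-third volume of ethanol and one molar equivalent of DMTMM to activate it. After 15 minutes, add 0.7 equivalents of dopamine hydrochloride as the anchor. Stir for one day at room temperature in darkness.

2. Remove free reagents by dialysis against 1% NaCl for two days and water for three. Freeze-dry and keep at −20°C. Verify coupling at 280 nm against standards, expecting about 2.5 dopamines per 100 glucose units.

3. Coat the wells, since this is the change that can lift coverage severalfold. Use 0, 5, 10 and 20 mg/mL conjugate in water, with 20 µL of 1 M NaOH per mL. Leave overnight at 37°C and rinse three times.

4. Check for Calcofluor White fluorescence, because a failed coating could give another false negative.

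5. Incubate each surface with cultures in each filtered sap and broth, starting at OD600 0.1, for 24 hours at 28°C. Record growth to recognize starvation. Give every combination a cell-free blank, since negatively charged CMC may attract the stain.

6. Drain, apply 1% crystal violet for 25 minutes, and wash three times. Divide stained area by total area in at least ten fields, and repeat with independent cultures to gauge variation. Compare rootstocks on the coating that best distinguishes cultures from blanks.

7. For absorbance, elute in 200 µL of 95% ethanol, read at 590 nm, and subtract matched blanks. Check against images, because this readout is unvalidated on the coating.

Keep the recommendation provisional. The evidence is thin, coated PVC and polystyrene are untested, and static wells lack sap flow.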